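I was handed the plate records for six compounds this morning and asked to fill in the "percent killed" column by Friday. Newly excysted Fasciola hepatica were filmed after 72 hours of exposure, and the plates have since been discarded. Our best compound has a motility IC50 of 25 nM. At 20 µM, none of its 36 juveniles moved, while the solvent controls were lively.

I am tempted to write 100%, but these films cannot separate paralysis from death. Does the large dose settle it? No, because motionless juveniles can stay alive for days, even at about a thousand times the motility IC50. Neither potency nor complete stillness gives me a kill rate. I will write "0 of 36 moving; inhibits motility; percent killed not determined". Then I will request fresh exposures ending in fluorescein diacetate and propidium iodide staining, with live and killed controls. Until I have those counts, I won't call anything flukicidal.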